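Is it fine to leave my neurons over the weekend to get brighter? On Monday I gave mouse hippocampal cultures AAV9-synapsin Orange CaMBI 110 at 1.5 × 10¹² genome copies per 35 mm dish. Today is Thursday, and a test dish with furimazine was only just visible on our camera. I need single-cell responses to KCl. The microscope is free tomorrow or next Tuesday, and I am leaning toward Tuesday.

**Best answer:** Take tomorrow, which is day 4. At that dose the sensor can clump extensively by day 5, and cells containing clumps still fluoresce but hardly glow or respond to KCl. The timing is not firmly established, so check fluorescence at high magnification today and tomorrow. Record if it is diffuse and a spare dish brightens with KCl. Only faint, diffuse cells justify another day. If most have puncta, restart and image sooner or reduce the virus. Drop punctate cells before analyzing responses, and report their share. For more light, remove the emission filter and bin 2×2.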